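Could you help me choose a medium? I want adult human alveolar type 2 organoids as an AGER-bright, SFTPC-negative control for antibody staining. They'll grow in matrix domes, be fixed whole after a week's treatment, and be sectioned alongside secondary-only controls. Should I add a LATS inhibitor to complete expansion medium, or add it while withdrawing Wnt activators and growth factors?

Background from the matrix is the obvious worry, but your secondary-only sections will reveal stray secondary binding.

Your second option is the more forceful one, and forcing a conversion often yields less usable product, because quality suffers along the way. Here, for unknown reasons, withdrawal plus LATS inhibition can leave compact, vacuolated organoids that are hard to separate into living cells. Someone planning to sort them should keep the medium complete.

That penalty, however, is paid at dissociation, and your organoids will be fixed whole. Your product is the staining itself. Complete medium would leave type 2 cells among the AGER-positive ones, spoiling your negative control, whereas withdrawal induces type 1 markers strongly and eliminates SFTPC staining. Expand for about ten days, withdraw the Wnt activators and growth factors, add the inhibitor, and fix after your week of treatment.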